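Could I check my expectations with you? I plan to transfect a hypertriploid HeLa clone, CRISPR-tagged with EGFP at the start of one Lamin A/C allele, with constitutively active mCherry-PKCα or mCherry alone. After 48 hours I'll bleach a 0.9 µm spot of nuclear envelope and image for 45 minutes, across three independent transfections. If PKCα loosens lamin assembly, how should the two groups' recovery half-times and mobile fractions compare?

Your EGFP insertion could alter expression from the tagged allele as well as label it, leaving an abnormal lamina. However, a hypertriploid clone probably retains at least two untagged copies, so even halving that allele's output would lower total Lamin A/C by only roughly a sixth. Both groups share that background, making it very unlikely to create or reverse a difference. The mCherry control likewise covers transfection stress and fluorescent protein load.

Active PKCα also affects cell shape and movement, and a 0.9 µm spot can drift out of a fixed measurement region, mimicking recovery. Registering the nuclei and normalising to unbleached envelope should handle this, along with imaging bleaching. Assembled lamins also exchange slowly, so controls may not plateau within 45 minutes. That limits the precision of the fits, but should not hide increased exchange.

If PKCα loosens assembly, expect a shorter recovery half-time and a larger mobile fraction than with mCherry alone, which should recover slowly and incompletely. If the curves are still rising at the end, report recovery at 45 minutes and treat the fitted parameters as apparent values.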